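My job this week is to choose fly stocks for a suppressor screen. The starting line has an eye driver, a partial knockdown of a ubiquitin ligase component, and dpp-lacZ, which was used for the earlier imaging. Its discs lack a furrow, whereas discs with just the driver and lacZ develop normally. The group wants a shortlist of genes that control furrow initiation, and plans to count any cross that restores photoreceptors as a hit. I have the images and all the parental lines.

The shortlist depends on this really being an initiation defect, and every knockdown image I have includes dpp-lacZ. That chromosome can be harmless in healthy discs yet turn poor progression into no furrow at all. We could order the wrong candidates and collect hits that merely undo the reporter's contribution.

Before ordering, I'll breed driver-only and knockdown larvae, each with and without lacZ, as siblings at the screening temperature. For all four, I'll record how often a furrow forms, the eye field area, and the share of it that stains for Elav.

If the reporter-free knockdown makes posterior medial photoreceptors, initiation occurs, and my list should target progression. Phospho-Mad in those same discs will tell me whether to favor Dpp genes or, if it is unchanged, look toward Wingless.

If lacZ changes severity, I'll rebuild the screening line without it. How commonly reporters do this is unknown, so I need the crosses to tell me. Should both knockdowns lack furrows, I'll repeat the comparison at 18°C, since a defect with no room to worsen can hide enhancement.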